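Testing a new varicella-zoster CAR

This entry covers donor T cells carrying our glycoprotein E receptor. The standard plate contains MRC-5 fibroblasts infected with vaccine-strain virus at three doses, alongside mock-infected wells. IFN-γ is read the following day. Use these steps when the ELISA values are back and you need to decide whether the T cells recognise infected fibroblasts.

1. Incubate T cells with graded amounts of purified virions, including none, for 24 hours without fibroblasts. Particles carry glycoprotein E and could themselves make IFN-γ rise with dose.
2. Include irrelevant-CAR and non-transduced cells, because a response unique to our receptor indicates virion recognition.
3. Require surface staining and specific lysis of infected fibroblasts before claiming cell recognition, because these examine the targets themselves.
4. If virions stimulate or remain untested, attribute IFN-γ to cells, particles or both, because the ELISA cannot distinguish these triggers.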